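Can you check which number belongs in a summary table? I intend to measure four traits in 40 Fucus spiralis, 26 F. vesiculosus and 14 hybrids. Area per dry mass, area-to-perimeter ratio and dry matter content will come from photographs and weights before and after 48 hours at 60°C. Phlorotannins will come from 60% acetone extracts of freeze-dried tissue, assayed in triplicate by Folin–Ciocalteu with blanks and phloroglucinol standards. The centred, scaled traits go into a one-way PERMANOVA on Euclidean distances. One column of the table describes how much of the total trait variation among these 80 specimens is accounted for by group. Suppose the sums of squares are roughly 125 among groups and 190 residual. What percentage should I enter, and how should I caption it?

Your total can be checked by following the measurements into the analysis. The photographs, weights and averaged assay triplicates give four values per specimen. After scaling, each trait contributes a sum of squares of 79, so the total should be 4 × 79 = 316. Your rough figures add to 315, which fits with all 80 specimens entering once.

On the way to those values, acetone extraction leaves wall-bound phlorotannins behind, and Folin–Ciocalteu also responds to some other reducing compounds. That trait is therefore an estimate of extractable phlorotannins in phloroglucinol equivalents. This matters for its label, but it doesn't invalidate a summary of the traits as measured.

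At the last step, unequal spread could be a concern, because with groups of 40, 26 and 14 it can distort the PERMANOVA p-value. Your column is descriptive, though. With Euclidean distances, the among-group sum of squares is exactly the size-weighted sum of squared distances from the group centroids to the overall centroid, while scatter within groups goes into the residual. Scatter does move sample centroids a little, but random labels would account for only about 2/79, or 2.5%, on average, and even much more variable hybrids would not bring that near your value. Adjusting for degrees of freedom gives about 38%, but that is unnecessary for describing these particular specimens.

Enter 40%, from R² = 125/(125 + 190) = 0.397, using the unrounded output if you want a decimal place. A suitable caption is: "Percentage of total variation in four centred, unit-variance traits accounted for by group (100 × R², the among-group sum of squares divided by the total), from a one-way PERMANOVA on Euclidean distances among 40 F. spiralis, 26 F. vesiculosus and 14 hybrids."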